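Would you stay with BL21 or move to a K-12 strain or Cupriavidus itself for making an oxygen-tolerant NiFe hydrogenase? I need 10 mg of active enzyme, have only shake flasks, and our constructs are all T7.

I'd move to Cupriavidus, assuming the enzyme comes from there, because it matures these hydrogenases aerobically and grows well in flasks. You would need to reclone under a native hydrogenase promoter on a broad-host-range plasmid, so ask first for an existing Strep-tagged production strain.

Grow it in fructose and glycerol minimal medium with nickel and iron at 30 °C, harvesting well after the switch to glycerol. Budget 5 to 10 L, but measure the yield from 1 L first.

If recloning is impractical, stay with BL21(DE3), coexpress the full maturation set including the specific protease, add about 100 µM nickel in rich medium and induce gently at 18 °C. K-12 handles nickel better, but needs a DE3 derivative and brings background hydrogenase activity.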